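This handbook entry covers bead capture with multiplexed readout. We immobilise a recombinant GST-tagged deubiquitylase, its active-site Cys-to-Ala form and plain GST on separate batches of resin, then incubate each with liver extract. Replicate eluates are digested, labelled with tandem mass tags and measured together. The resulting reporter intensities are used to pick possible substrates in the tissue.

1. Test wild-type channels against GST, then mutant channels against GST. Accept proteins reaching twofold at 5% FDR in either, because either resin may capture substrates.
2. Keep proteins captured only by wild type. Free ubiquitin in extract may plug the mutant, so demanding mutant enrichment can discard real targets.
3. Blot eluates for ubiquitin, since plugging is inferred and varies by enzyme. Strong mutant-specific bands at 8–17 kDa give wild-type-only binders priority.
4. Assay deubiquitylation directly, because capture shows only binding.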